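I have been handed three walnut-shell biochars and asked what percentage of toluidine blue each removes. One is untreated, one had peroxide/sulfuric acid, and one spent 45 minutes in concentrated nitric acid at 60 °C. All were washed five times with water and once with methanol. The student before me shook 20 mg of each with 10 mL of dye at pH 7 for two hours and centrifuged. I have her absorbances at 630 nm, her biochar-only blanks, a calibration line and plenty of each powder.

I could convert these readings today, but that assumes the dye left in solution still has its usual spectrum. I doubt that for the nitric acid sample. Strongly oxidized biochar can shed brown fragments even after all that washing. They appear to bind dissolved dye and can move its band about 35 nm to longer wavelengths. My reading would then sit on the flank of the band, and I would count dissolved dye as adsorbed. For a Gaussian band 80–100 nm wide at half height, the arithmetic gives a drop of about a third with nothing removed. Her blanks cannot help, since they subtract only the fragments' own color.

I will hold back the percentages and do the following for each powder.

1. I will shake 20 mg in 10 mL of dye-free pH 7 buffer for two hours and centrifuge. Brown liquid will be my first warning.
2. I will scan that leachate, a fresh test supernatant and a dye-only control. This is the deciding comparison. After blank subtraction, peak position and shape must match the control within replicate scatter.
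3. I will add known dye concentrations to solid-free leachate and compare the blank-corrected spectra with buffer standards. This check rests on reasoning about an inferred mechanism, but any difference would show interference with no powder present.
4. If shape and response hold, I will calculate 100 × (C0 − Cf)/C0 from the control concentration C0 and residual concentration Cf.
5. If the band moves, I will report the leaching and shift, say that this assay cannot quantify adsorption, and leave that powder unranked.

Could I just read at the new peak? No, because bound and free dye may absorb differently. I would need a separately validated method, such as chromatography with spike recovery, or a more gently oxidized batch that passes these checks.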